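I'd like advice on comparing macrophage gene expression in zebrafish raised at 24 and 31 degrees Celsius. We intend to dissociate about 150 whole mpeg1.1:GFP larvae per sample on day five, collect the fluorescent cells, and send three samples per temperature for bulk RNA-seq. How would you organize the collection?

A bulk profile adds together RNA from everything sorted, and this sort includes other immune cells and skin/collagen cells alongside macrophages. Different proportions could therefore masquerade as a temperature response.

Before sequencing, stain sorted cells from each temperature by HCR in situ hybridization, with *mfap4* in one color and pooled *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2* in another. Require a preset share, say 95%, to show *mfap4* alone. Failing that, try adding a red *mfap4* reporter and sorting double positives. Its benefit is unproven, so recount and check for discarded macrophages. If nothing passes, sequence single cells.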